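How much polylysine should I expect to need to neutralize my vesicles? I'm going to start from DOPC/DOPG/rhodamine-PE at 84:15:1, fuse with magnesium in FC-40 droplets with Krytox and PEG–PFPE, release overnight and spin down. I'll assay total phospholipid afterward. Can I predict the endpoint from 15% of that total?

Expect that prediction to run low. Your workflow keeps DOPC and dye roughly a third as well as DOPG, which by calculation more than doubles DOPG's share. Compare product and starting mix by LC-MS/MS with internal standards. Each lipid's final/initial standardized signal, normalized to DOPG, is its retention. Multiply starting fractions by retentions and rescale to 100%.

If you need 15%, first try a pilot with extra DOPC and dye, near 5.5% DOPG, and recheck composition, size and yield. Either way, plan your titration around the measured DOPG content.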